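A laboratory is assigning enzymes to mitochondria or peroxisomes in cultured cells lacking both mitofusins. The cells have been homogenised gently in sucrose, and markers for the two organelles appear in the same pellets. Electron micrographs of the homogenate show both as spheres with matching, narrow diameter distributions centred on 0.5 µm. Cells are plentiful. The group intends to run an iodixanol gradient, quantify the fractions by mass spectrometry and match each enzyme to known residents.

A sedimenting sphere moves at the speed where drag balances its buoyancy-corrected driving force:

v = d² × (particle density − medium density) × a / (18η).

Here d is diameter, a is centrifugal acceleration and η is viscosity. Each spin collects a share of an organelle that depends on v, and resident proteins inherit that pattern.

Ordinarily, mitochondria range to larger sizes than peroxisomes, and twice the diameter gives four times the speed. This is probably why finely stepped pelleting can distinguish them despite mixed pellets, sometimes better than 8–18% iodixanol. Dismissing pelleting would then be a mistake.

In this homogenate, however, the diameters match. The d² terms cancel, leaving only the ratio of excess densities. An equilibrium gradient exploits density directly, since each particle stops where it matches the medium and v becomes zero. The group's plan is therefore the sensible one.

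1. Keep the lysis gentle, isotonic and detergent-free, and discard unbroken cells at 200 × g.
2. Run a pilot gradient to equilibrium and blot all fractions for both organelles. This check matters most, because iodixanol results are mixed across laboratories. If the bands coincide, try another range. Mouse liver peroxisomes band denser than mitochondria after pelleting and 20–27.5% steps, though that may not transfer to these cells.
3. Measure each replicate's fractions in a single isobaric multiplex. Divide each protein's values by their sum, so that abundance cancels.
4. Inspect the markers on both early and later principal components.
5. From complete profiles, calculate the mean Euclidean distance between marker sets and divide it by each set's mean internal distance. Values near one mean that the sets differ little beyond their own scatter.
6. Combine any unresolved classes, classify the enzymes, and assess reliability with cross-validated marker F1 scores.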